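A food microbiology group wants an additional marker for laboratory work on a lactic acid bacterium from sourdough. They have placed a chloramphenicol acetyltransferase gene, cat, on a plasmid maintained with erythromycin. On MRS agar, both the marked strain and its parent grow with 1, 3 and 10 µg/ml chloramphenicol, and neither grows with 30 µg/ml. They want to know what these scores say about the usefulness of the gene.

A cell grows when the active drug reaching its target stays below a tolerable level. That amount depends on the dose, the drug's stability, its uptake and the rate at which the resistance enzyme removes it. These can differ between related drugs and between agar and broth.

For drug d and medium m, let C(d,m) be the lowest concentration that fully inhibits the control, and let R(d,m) be the highest that supports the marked strain. A concentration x selects when

C(d,m) ≤ x ≤ R(d,m).

The main consequence is that failure for one pair of d and m leaves other pairs undetermined. Chloramphenicol agar alone therefore cannot disqualify cat.

Spacing matters too. A series rising by a factor f is sure to hit a window within its range only if R/C is at least f. Threefold steps can easily pass over a window less than twofold wide.

The procedure follows from these points.

1. Drive cat from a strong promoter and maintain the plasmid with erythromycin, so that R reflects a gene that is present and expressed.

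2. Vary d by adding thiamphenicol, which this enzyme also inactivates.

3. Titrate each drug independently at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, giving each strain half of every plate.

4. Read off C and R. Whenever both strains first fail at the same concentration, divide the preceding interval more finely.

5. Vary m by repeating both series in broth.

6. Crowded cells can protect one another and inflate R, so validate the window with fresh transformants, a no-DNA control and a plasmid check.

7. State the outcome for each pair separately. If all fail, try another gene against the same drug.

This reasoning does not predict that thiamphenicol will be better, which only measurement can settle. Once a condition gives the clean selection that the group needs, the search can stop.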